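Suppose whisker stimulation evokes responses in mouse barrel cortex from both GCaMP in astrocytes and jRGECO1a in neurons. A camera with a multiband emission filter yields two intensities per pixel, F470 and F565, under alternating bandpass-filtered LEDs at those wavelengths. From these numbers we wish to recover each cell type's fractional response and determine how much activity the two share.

Each frame sums everything excited. Let G and Q be green and red fluorescence under their intended illumination. Blue excites both, so F470 = G + CQ, where C is the red crosstalk ratio.

A phosphor-converted 565-nm LED's 425-nm peak can escape its bandpass, adding green fluorescence V, so F565 = Q + V.

Hence F470 − C × F565 = G − CV. Both estimates are biased unless V vanishes.

Therefore, first add a 450-nm longpass to the 565-nm excitation. V's size is unknown beforehand; if a green-only specimen dims beyond ordinary transmission loss, record again.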